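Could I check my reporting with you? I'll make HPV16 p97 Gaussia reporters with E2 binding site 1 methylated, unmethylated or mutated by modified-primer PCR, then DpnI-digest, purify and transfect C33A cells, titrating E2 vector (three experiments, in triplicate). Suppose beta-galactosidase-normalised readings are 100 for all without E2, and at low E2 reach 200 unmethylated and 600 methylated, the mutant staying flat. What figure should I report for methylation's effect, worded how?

The main thing to check is whether the reporters differ in anything besides site 1. PCR-made DNA can vary in quality, and surviving template would dilute the methylated product. However, all three get the same preparation, DpnI removes the bacterial template, and their equal readings without E2 argue against an important difference in usable DNA. A little unmethylated carryover would only shrink the contrast.

E2 could also alter your beta-galactosidase reference, but that cancels between reporters at the same E2 dose, and the flat mutant argues against it anyway. C33A cells might give a different effect size from normal keratinocytes, but that doesn't undermine a comparison within one line. They also usefully lack endogenous E2, so naming the line is enough.

I would report threefold, from 600 divided by 200. Because the baselines match, the ratio of inductions, sixfold over twofold, gives the same figure. Subtracting baseline gives fivefold, but that describes only the E2-dependent increment and would need that label. Calculate the ratio within each experiment, give its uncertainty across the three, and show the full titration. You could write: "In C33A cells at low E2 (x ng vector), methylation of E2 binding site 1 increased p97 reporter activity threefold relative to the unmethylated reporter (sixfold versus twofold induction by E2). Basal activity was unaffected, and mutation of the site abolished induction."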